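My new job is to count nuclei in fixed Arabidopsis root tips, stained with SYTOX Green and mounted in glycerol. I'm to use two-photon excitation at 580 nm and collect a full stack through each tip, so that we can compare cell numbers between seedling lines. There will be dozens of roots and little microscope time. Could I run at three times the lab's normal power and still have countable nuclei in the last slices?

The usual first move is to cube the increase and expect 27-fold fading. Yet fixed, antifade-mounted DAPI cells at 590 nm show only 3–9-fold within 2.5–10.5 mW. Neither rule is safe for my roots, and SYTOX Green at 580 nm rewards extra power less than DAPI.

I'll measure loss per photon on three untouched fields per setting, unclipped and at one gain. After identical dim snapshots, I'll scan until they fade, then graph surviving signal fraction against summed background-subtracted counts divided by each nucleus's snapshot brightness. If tripled power fades them no more and spares their structure, I'll use it. Otherwise I'll scan slowly.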